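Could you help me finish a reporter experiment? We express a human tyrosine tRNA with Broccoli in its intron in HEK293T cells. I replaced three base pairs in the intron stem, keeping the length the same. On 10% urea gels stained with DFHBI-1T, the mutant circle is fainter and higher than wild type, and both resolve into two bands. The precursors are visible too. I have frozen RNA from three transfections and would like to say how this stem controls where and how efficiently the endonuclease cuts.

The deciding experiment is to sequence the circle junctions. A higher band looks like a longer RNA, but circles can preserve structure in urea, and a few substitutions may slow one whose junction is unchanged. A doublet can also yield just one junction sequence. Moreover, the endonuclease is thought to place its cuts mainly by measuring from the tRNA body, so your stem could affect yield without affecting position.

1. Write out both circles as they would be with normal cuts. They should be equal in length, with your replacements inside the mutant circle, where they could affect folding.

2. Reverse transcribe both RNAs and amplify with divergent primers that avoid the mutated positions. Look for a ladder with steps of one circle length. This comes from repeated copying around the template and supports circularity.

3. Sequence the products and align each to its own precursor. Extra exon bases or absent intron bases reveal a moved boundary, whereas identical junctions argue against one regardless of band height. Examine several clones, or each excised doublet band, because a bulk read may overlook a minor species.

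4. For every transfection, compute circle signal / (circle signal + precursor signal) within the lane, counting both circle bands. Compare circle and precursor with a loading control as well, since an unstable precursor makes processing look more efficient.

5. Transcribe both precursors in vitro, run them, and stain with DFHBI-1T followed by a total RNA stain. A lower ratio of Broccoli to total signal in the mutant suggests misfolding, which would confound step 4.

Until the reads arrive, say only that the mutant migrates more slowly and the cause is unknown. If they match, report no detected change in splice sites and offer conformation or modification as untested explanations. Evidence on the size and frequency of these shifts is sparse, and some mutations may really move a cut, so sequence any further shifted constructs too.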